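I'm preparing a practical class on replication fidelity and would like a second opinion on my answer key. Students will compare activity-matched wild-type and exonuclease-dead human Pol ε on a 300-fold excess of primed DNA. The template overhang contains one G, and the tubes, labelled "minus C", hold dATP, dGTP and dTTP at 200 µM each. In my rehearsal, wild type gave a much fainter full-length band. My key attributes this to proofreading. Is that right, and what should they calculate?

The C on your labels is the missing nucleotide, which means that the base being challenged is G. That matters because the troublesome case is C in the template. There, with dGTP absent and the rest at 200 µM, wild-type Pol ε mainly inserts A and reaches the end about as often as the exonuclease-dead form. Opposite G, as opposite A or T, proofreading suppresses read-through. Your key is right, and your high nucleotide concentration and DNA excess can stay as they are.

Have the students incubate at 37 °C and remove a sample at each of the first four minutes. They should quantify both product bands and calculate 100 × full-length / (full-length + stalled), leaving unextended primer out. If product builds up, primer remains abundant and the percentage is steady, they can average their values. The lower wild-type figure reflects removal of wrong nucleotides before extension.

Mention that these base-specific patterns have not been consistent across laboratories, and ask each pair to check that its own gel reproduces the difference you saw.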